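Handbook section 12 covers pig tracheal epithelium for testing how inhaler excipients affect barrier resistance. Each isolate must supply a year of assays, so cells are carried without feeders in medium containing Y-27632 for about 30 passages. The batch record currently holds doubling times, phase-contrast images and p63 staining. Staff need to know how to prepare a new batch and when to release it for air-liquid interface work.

Set oxygen separately for expansion and differentiation. Pig cells from airways below the trachea almost always lose the ability to maintain a differentiated layer after long expansion in ambient oxygen. Expansion at 2% can preserve it. This rests on one laboratory's work and is untested in tracheal cells, so the procedure includes a comparison.

1. Divide the fresh isolate. Keep the main stock at 2% O₂, 5% CO₂ and balance nitrogen, and a reference stock in air with 5% CO₂, both humidified at 37 °C. Start immediately, because the passage at which trouble begins is unknown and low oxygen during differentiation comes too late.
2. Grow both on collagen I in 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Serum-free substitutes may not sustain growth. Mixed cell shapes until passages 10 to 13 are no reason to discard a flask.
3. Freeze vials periodically and label their oxygen history, because nothing in the present batch record is likely to distinguish the stocks.
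4. At the assay passage, plate 200,000 cells/cm² on inserts. Allow two to four days for confluence, then give differentiation medium basally only. Testing at passage 2 would probably pass both stocks.
5. Differentiate in ambient oxygen with Y-27632, which helps older monolayers stay closed. Omit it from a few inserts to learn how much each donor depends on it.
6. Record resistance for at least three weeks as (sample ohms − blank ohms) × membrane area. Failing layers also reach confluence, so look for detachment and baseline readings around day 14.
7. Stain for cilia and mucins separately, because a tight barrier proves neither. Expect less of both than at early passage.
8. Release only batches that remain attached, hold resistance and differentiate. Otherwise, spontaneous collapse could be scored as excipient damage.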